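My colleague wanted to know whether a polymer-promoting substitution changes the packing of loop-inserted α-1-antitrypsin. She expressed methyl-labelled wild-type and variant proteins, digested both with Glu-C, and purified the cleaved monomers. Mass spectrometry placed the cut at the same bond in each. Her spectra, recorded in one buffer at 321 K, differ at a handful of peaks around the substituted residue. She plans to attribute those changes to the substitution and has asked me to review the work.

Her design is sound, and she can keep both samples.

The choice of enzyme would matter if she were comparing a cleaved monomer with intact polymer. Glu-C opens the loop at P5–P4, giving an inserted strand four residues shorter than the polymer's. The resulting shifts near the bottom of sheet A can pass for effects of polymerisation, and avoiding them justifies the poor yield of a chymotrypsin cut at P1–P1′.

In her experiment, both proteins end their inserted strand at the same residue. There is no difference in strand length to confuse with the substitution, and changing protease would sacrifice labelled protein as covalent complex for no gain on this question.

I would have her finish the analysis in the ordinary way:

1. Check both pools by SDS-PAGE for residual intact protein, which would add native-state peaks.
2. Confirm that the final sample pH and chemical shift referencing agree, since either can introduce small offsets.
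3. Assign the cleaved wild type. Glu-C supplies enough material for this, and assignment is feasible near 321 K without deuteration.
4. Carry the assignments over to the variant, beginning with peaks within 0.05 ppm in the proton dimension. Accept larger movements only where the structure makes them plausible, and mark ambiguous peaks as unassigned.
5. Compute Δδ = √[ΔδH² + (ΔδC/4)²] for every matched methyl.
6. Colour the cleaved structure by Δδ, and see whether the changes stay close to the substitution or spread farther.

A compact cluster with little change elsewhere would support her reading of a local perturbation within a preserved fold. She should bear in mind that a new side chain can shift its neighbours' signals without moving them much. Her report should state the cleavage site and describe the finding as a property of the cleaved monomers she measured.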